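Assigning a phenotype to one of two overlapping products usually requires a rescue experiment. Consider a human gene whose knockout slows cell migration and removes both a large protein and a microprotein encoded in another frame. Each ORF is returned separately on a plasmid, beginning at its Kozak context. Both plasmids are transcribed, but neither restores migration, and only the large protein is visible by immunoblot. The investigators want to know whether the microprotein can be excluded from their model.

A failed rescue is uninformative until the microprotein is expressed. Scanning ribosomes can miss an internal start deprived of native upstream sequence, whose benefit may outweigh its competing AUGs. Restore the full leader, with and without those AUGs, ensuring that neither construct encodes the whole large protein. Compare microprotein and transcript levels against the minimal plasmid, then repeat the migration assay with a version that expresses. Validate in DNA-transfected cells, since mRNA delivery can weaken the advantage and extracts can invert it. Evidence for this effect is sparse, making that direct check essential.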